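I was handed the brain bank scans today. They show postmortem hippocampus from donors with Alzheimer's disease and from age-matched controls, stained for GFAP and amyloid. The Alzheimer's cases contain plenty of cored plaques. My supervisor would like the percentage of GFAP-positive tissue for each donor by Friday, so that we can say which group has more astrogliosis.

That percentage could mislead me, since GFAP loss between plaques might outweigh gains around them. I'll threshold once, then size-filter the same mask to keep only large clusters. For each subregion, I'll report both total and retained area as percentages of region area, because they can move in opposite directions. The 1400 µm² starting cutoff comes from mice, and human astrocytes are larger, so I'll adjust it to exclude most single cells before comparing groups. Even the mouse evidence is mixed, so I'll check overlays and try nearby settings.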